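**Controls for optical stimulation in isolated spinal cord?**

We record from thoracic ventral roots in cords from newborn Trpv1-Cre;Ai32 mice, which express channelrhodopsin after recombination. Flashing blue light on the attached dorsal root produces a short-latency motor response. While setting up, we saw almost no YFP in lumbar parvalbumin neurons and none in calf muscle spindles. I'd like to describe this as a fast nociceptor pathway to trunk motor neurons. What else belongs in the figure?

**Best answer:** You need to show which afferents carry the opsin in the segments you stimulate. Your light may be driving a stretch reflex circuit. Owing to embryonic Trpv1 expression, this Cre line also labels proprioceptors that run from back muscles to median motor column neurons.

Your setup controls can't exclude that. Calf proprioceptors have a different molecular identity, and the back subtype rises from around 10% of proprioceptors at L3-L4 to around 60% in the middle of the thorax.

I would add three panels. In the first, give YFP-positive cells as a fraction of parvalbumin/Runx3 neurons, plotting T6-T9 and your recorded segments apart from L3-L4. In the second, show whether YFP reaches spindles and tendon organs in erector spinae, identified with VGLUT1 and neurofilament. In the third, count YFP/VGLUT1 boutons on ChAT-stained somata and proximal dendrites, comparing the median column with the lumbar lateral column.

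The lineage may include only some back proprioceptors, so partial labeling still matters. If you find it, this preparation alone cannot assign the response to nociceptors.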